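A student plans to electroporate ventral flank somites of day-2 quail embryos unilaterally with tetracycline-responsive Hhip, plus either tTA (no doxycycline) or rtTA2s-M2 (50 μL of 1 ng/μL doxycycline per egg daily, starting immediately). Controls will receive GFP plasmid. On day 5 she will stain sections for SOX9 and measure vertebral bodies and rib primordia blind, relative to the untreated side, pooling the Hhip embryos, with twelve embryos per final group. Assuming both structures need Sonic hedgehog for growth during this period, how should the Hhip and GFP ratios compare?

Let's go through what touches these embryos, starting with doxycycline, since only some receive it. Besides switching on rtTA, it can bind calcium, inhibit matrix metalloproteinases and slow mitochondrial translation, all of which could affect a skeleton. But we add just 50 ng a day. That is about 2 μM in the drop and roughly 10 nM once spread through a 10 mL egg, well below the sustained micromolar levels those effects generally need. We are also measuring cartilage primordia before mineralization, and both sides see the drug and its carrier, so any general slowing largely cancels in our ratio.

Could the dose instead be too low? The drop delivers 1 μg/mL locally, ample for the sensitive M2 variant, and is renewed daily. Dilution could make induction weaker than with tTA, which is on without drug. That would shrink the pooled effect, but both arms express Hhip over the same period and push in the same direction.

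Then we have the pulses, DNA and expressed proteins. Electroporation can injure somites on one side, but our GFP embryos share that injury. The transactivators can burden cells at high levels, though they would have to remove a substantial share of the sclerotome to imitate Hedgehog blockade, which is unlikely. Hhip itself may spread a little, but it acts most strongly near the cells making it, so the opposite side remains a useful reference. Fixation and sectioning treat both sides alike, and SOX9 still outlines the cartilage that forms.

So we expect GFP ratios near 1 and Hhip ratios clearly lower for both vertebral bodies and rib primordia, because Hhip sequesters the Sonic hedgehog they need. Mosaic expression should make the reduction partial. Pooling is reasonable for this comparison, and showing the two Hhip arms with different symbols will reveal any difference in strength.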